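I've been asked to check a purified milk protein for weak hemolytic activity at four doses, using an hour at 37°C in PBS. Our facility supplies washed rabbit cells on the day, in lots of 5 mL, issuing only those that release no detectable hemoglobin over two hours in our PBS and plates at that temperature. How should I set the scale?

A faint effect judged against a do-nothing condition makes me ask whether that condition really does nothing. If it moves the readout the same way, it eats into the difference, as when a bland nature video makes control volunteers feel detached in a dissociation experiment. With washed cells, plain buffer can cause lysis that added protein prevents, probably by coating surfaces, leaving room for the protein's own damage to go unseen.

But that needs some lysis in buffer to begin with. Any cells I receive will withstand these very conditions for twice my incubation, so there is no background for the protein to remove.

I'll take PBS as 0% and detergent as 100%, run both beside the four doses in triplicate, and calculate 100 × (test − PBS)/(full − PBS) from the supernatant absorbances.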